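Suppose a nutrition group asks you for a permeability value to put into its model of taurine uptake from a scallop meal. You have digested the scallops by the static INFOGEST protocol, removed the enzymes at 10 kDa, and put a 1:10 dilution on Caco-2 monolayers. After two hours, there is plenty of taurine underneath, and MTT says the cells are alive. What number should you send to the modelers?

Send nothing yet, because living cells can still form a leaky sheet. That filtrate can sharply lower electrical resistance while MTT stays normal, and the model would treat the resulting leak as absorption.

Repeat the work with a 3 kDa membrane. Clarify the digest, ultrafilter it at 4,000 × g for 60 minutes at 4°C, pass it through a 0.22 µm filter, and dilute it 1:10 in serum-free, phenol red-free DMEM. That strength generally spares the barrier, whereas 1:5 works only for some foods. Check that your taurine survives filtration and can be measured in the medium.

Labs do not all see the same thing, so try the scallop digest and a water digest on your own cells first. Divide resistance after exposure by resistance before, then divide by that same ratio for medium alone. You need at least 0.80, with viability at least 80% of control. If you fall short, dilute more. Only then divide the transport rate by insert area and starting concentration, and send that permeability.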